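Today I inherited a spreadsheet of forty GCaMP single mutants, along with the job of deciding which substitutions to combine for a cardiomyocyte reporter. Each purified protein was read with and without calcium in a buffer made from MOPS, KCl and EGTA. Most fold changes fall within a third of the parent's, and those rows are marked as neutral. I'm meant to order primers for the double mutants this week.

I can't call those substitutions neutral yet, because that buffer has no magnesium and cardiomyocytes do. Millimolar Mg²⁺ can multiply calcium-free brightness severalfold while saturated brightness holds steady. A single change that suppresses this could be my best building block and still look ordinary here.

I'll reread all forty and the parent with zero and saturating calcium, each with and without 1 mM free Mg²⁺, then choose substitutions by the saturated/calcium-free ratio with magnesium. The evidence behind this is narrow, so I'll check my favourites in cardiomyocytes. The primers can wait.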